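**Handout: unintended changes**

The fly receptor Robo3 binds a partner, RPTP69d, that increases its presence at the cell surface. Exchanging Robo3's fibronectin domains in the hope of stopping cleavage destroys that interaction in cultured cells, while cleavage carries on.

In a yeast lipid pump, an aspartate substitution intended just to stop catalysis also leaves very little of either subunit, perhaps because they associate poorly. Each design spoils a property that it was supposed to keep.

**Exercise**

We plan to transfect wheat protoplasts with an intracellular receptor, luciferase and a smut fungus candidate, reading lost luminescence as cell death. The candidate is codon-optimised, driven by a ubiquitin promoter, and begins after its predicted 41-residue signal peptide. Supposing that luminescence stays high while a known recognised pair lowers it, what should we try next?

**Solution**

Only one modified form would have been tried, and a modification can break whatever else depends on that region. The deletion corresponds to the exchange or substitution, and recognition or abundance is the property at risk. Moving to another candidate could mean abandoning the right one.

Vary the boundary first. Rust effectors can go undetected when cut at a remote predicted site, despite responding strongly when slightly longer or complete, and others fail when complete. Whether this extends to smut needs checking. Obtain the entire coding sequence, and compare deletions of 0, 20, 25, 30, 36 and 41 residues in one vector. Look for any that reproducibly lowers luminescence only with the receptor present.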